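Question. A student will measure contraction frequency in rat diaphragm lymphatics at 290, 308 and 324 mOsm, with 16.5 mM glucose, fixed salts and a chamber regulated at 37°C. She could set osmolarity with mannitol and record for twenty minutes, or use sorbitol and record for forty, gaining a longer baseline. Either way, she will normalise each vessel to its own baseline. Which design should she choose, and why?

Model answer. Cooling during solution changes is the usual concern with a rhythmic tissue, but the regulated chamber covers that. More important is that both designs rely on a plentiful substance to impose a physical condition and do nothing else. When a sample is flooded with something, even slight interactions can alter its behaviour. Nitrogen used merely to pressurise a porous crystal, for example, can lastingly shift its structural transition, and gas left in the pores probably blocks that transition in some crystals.

Here the sugar alcohol delivers osmolarity as the gas delivers pressure. If it also slows the vessels, adding more will probably inflate hyperosmotic slowing, and withdrawing it will inflate hypo-osmotic acceleration. Normalising cannot help, because the dose changes between baseline and test.

Sorbitol does slow this tissue, by about 20% when it replaces 16.5 mM glucose and by nearly half at 33 mM. She should choose mannitol, at 1, 16.5 and 33 mM. Its reliable window of about twenty minutes includes any equilibration in it. She should therefore check her glucose levels against 5 mM, since high glucose can also depress frequency, and equilibrate in a non-suppressive glucose-only bath. After validating the substitution at constant osmolarity, she should record five minutes of mannitol baseline and fifteen of one test solution, alongside time-matched controls.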